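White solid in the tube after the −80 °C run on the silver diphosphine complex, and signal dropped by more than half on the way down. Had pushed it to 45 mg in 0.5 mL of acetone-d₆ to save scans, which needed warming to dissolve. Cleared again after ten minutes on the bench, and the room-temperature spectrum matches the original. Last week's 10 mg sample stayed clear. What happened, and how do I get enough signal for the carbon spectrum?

The complex crystallized out on cooling. A solution that needed warming was already near saturation at room temperature, and the clearing and unchanged spectrum show that nothing decomposed. The sample is fine to reuse.

If you only need the carbon spectrum for characterization, run this sample at room temperature, or at 30 to 35 °C if it starts to deposit. That amount should take an hour or two, provided exchange doesn't broaden the signals.

If it has to be at −80 °C, I'd switch to dichloromethane-d₂, which often dissolves these complexes better and stays liquid to about −95 °C. First hold a trial tube in dry ice and acetone for an hour, since crystallization can be slow. Shifts and speciation may change with solvent, so recheck the phosphorus spectrum. If you must keep acetone, return to 10 mg, or try 15 mg with the same cold test. Extra material that precipitates buys no signal.

At that loading, run overnight with 30° pulses, a 1 to 2 s delay and 2 to 3 Hz line broadening, retuning and shimming once cold. Better still, get the protonated carbons by HSQC and the quaternaries by HMBC, usually in a few hours altogether. These also help locate the ipso carbons, which phosphorus coupling splits into weak multiplets. A quick proton spectrum before and after will reveal any slow precipitation.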